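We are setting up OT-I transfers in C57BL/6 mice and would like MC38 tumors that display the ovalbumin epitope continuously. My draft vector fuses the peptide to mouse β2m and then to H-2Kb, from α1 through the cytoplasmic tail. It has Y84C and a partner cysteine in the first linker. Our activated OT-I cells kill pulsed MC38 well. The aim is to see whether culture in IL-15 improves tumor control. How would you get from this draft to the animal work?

Keep the mouse β2m and the disulfide trap, and start cloning. That pairing can fail in a hybrid heavy chain with a human HLA-A2 groove on an H-2Kb α3 domain. Yours is H-2Kb throughout, and the trapped, fully mouse ovalbumin trimer is a well-established ligand for OT-I, so there is no reason to redesign it.

First, make a second vector with an unrelated Kb-binding peptide, and transduce MC38 with both in parallel. Sort on a linked marker, because ordinary H-2Kb staining will also detect the cells' own molecules. Confirm the ovalbumin complex with the 25-D1.16 antibody.

Next, measure OT-I killing and cytokine release against both lines, using pulsed parental cells as your reference. You should see activity against the ovalbumin line and little against the control.

Then check that engineered and parental tumors grow comparably without transferred cells, since the host can respond to ovalbumin itself. Once engraftment is reliable, randomize tumor-bearing mice to equal doses of OT-I cells from each culture condition, and include a group that receives no T cells.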